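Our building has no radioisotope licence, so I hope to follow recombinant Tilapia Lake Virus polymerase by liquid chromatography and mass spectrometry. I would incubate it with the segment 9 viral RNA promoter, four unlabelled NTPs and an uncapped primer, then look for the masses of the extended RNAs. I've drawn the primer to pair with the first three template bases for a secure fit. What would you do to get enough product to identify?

I would shorten the overlap before tuning the instrument. With this enzyme and promoter, the third pair reduces extension in ATP and UTP, and with four NTPs the product falls below detection on gels. Changing the detector won't repair the reaction. A primer that ends one base earlier, in two cytidines, extends in both mixes.

Run that primer with ATP and UTP, and separately with all four NTPs, each beside a no-enzyme blank. Search a broad mass range, because you should see read-through products and, in the full mix, two long species not yet assigned. Gel bands haven't been turned into yields, so use a synthetic RNA standard to check your sensitivity.

Why should an extra pair hurt? The enzyme holds the first two template bases at −1 and +1 and keeps the third in a separate pocket, while CTP binds at +1. That much is visible in structures. Most likely the three-match primer sits poorly there and loses out to CTP, but this last step is still a hypothesis.

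Whichever explanation proves right, order the two-match primer.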